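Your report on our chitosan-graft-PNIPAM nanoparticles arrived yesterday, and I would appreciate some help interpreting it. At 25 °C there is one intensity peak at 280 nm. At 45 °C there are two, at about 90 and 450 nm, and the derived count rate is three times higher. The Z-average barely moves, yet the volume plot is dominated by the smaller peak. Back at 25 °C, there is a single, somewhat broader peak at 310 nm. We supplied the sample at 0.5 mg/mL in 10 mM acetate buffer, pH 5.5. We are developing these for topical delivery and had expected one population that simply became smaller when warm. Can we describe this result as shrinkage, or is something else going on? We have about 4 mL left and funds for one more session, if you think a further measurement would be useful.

I wouldn't describe this as simple shrinkage. Most likely, particles collapse (90 nm) while some aggregate (450 nm), leaving the Z-average nearly unchanged. Both processes can raise the count rate, and the broader 310 nm peak suggests incomplete redispersion. The volume plot suggests that smaller particles predominate, but its proportions are approximate. Unless your particles are crosslinked, they could also be reorganising into smaller ones.

One more session is worthwhile. Allowing about 1 mL each, I'd request these in order:

1. Measure the original sample at 25, 29, 32, 35, 37 and 45 °C, in triplicate after ten minutes' equilibration, then after an hour back at 25 °C. This locates the transition and may show whether shrinkage precedes aggregation.
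2. Repeat at 0.1 mg/mL in the same buffer. A weaker large peak with an unchanged small one supports collapse plus aggregation.
3. If the particles are uncrosslinked, jump a fresh aliquot from 25 to 45 °C, recording the heating rate, and read promptly and after 15 minutes. Slow steps can hide size reduction in uncrosslinked PNIPAM particles, though your graft may behave differently.
4. If time allows, hold a sample in your intended vehicle, if it is a thin liquid, at 32 °C for 30 minutes. This is about skin temperature, so it matters more than 45 °C.

For now, you could write: "Warming to 45 °C produced populations at approximately 90 and 450 nm, consistent with collapse accompanied by partial aggregation, which largely reversed on cooling."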